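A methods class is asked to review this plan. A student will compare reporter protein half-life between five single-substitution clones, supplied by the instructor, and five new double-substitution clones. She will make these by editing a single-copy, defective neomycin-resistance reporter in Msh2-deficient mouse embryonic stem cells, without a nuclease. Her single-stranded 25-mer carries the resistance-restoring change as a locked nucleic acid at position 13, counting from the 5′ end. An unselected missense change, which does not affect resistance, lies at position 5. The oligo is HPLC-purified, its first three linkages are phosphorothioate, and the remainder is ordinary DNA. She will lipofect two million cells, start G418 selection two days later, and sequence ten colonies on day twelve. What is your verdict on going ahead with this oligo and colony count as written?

What must be true for ten colonies to suffice? At least half must carry the missense change, although G418 selects only for position 13. The plan assumes that two changes on one oligo are inherited together.

Could mismatch repair separate them? That is unlikely without Msh2. Could truncated synthesis products be responsible? These would lack the 5′ end, but HPLC should remove most. Is the timing wrong? Two days for expression and ten for selection are reasonable, and a single-copy reporter simplifies genotyping.

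Does the whole oligo necessarily enter the genome? No, and I cannot dismiss this one. Once annealed at a replication fork, its 5′ end resembles that of an Okazaki fragment and may undergo exonuclease trimming or flap removal. Position 5 could be lost while the central locked nucleotide survives, producing a healthy resistant colony with only one substitution.

Don't the phosphorothioates prevent that? They protect the linkages joining nucleotides 1 to 4 against nibbling, but a flap endonuclease can cut beyond them. Position 5 lies in ordinary DNA, and selection would conceal its loss.

How much would that matter? If retention were an illustrative 10%, ten colonies would yield 10 × 0.1 = 1 double mutant on average, whereas 96 would yield 96 × 0.1 = 9.6. Redesigning might improve retention, but switching strands or adding locked bases could change editing efficiency, and extra picking is cheap.

So would I approve it as written? No. I would keep the oligo but plan to pick about 96 colonies, sequencing both sites in batches until five clean double mutants are confirmed. My one precaution is to run several separately plated transfections, to supply enough colonies and independent clones. I expect most resistant colonies to lack the missense change, with moderate confidence, though the actual fraction remains unmeasured.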